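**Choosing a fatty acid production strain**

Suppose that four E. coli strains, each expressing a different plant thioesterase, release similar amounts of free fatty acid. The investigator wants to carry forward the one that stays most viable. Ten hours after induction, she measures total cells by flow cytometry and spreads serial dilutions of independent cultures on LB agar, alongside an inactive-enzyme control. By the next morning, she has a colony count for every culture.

She should postpone the choice until the counts stop rising. Fatty acid producers may go on forming colonies for about five days, and changing the thioesterase can change the delay. Giving every plate one night therefore favors quick recovery. A late strain may prove much more viable than an early one, although lateness itself promises nothing.

After marking the first colonies, she should keep all dilutions at room temperature, guard them against drying, and mark additions daily. Blank plates kept alongside will reveal contamination. She should budget five days or more and stop once no strain has gained a colony on two successive days. Evidence for the five-day figure is slender, so each construct and sampling age needs its own check.

Plates finishing with 30–300 colonies then give the result:

Culturable fraction = colonies / (mL plated × fractional dilution × total cells/mL).

The control should come out close to one. She can choose among the producers by this fraction and record time to plateau as a separate property.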